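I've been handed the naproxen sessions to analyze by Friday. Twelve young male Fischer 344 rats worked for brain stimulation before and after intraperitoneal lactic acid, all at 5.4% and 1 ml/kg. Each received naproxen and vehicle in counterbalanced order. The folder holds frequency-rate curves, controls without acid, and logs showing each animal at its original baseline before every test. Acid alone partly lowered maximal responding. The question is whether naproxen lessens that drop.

A hasty result would mistake unequal challenges for unequal drug effects if this one concentration had been shared between the sexes. Female Fischer 344 rats can lose about as much maximal rate at 1.8% as males do at 5.4%, despite similar baselines. On thin evidence, 5.4% can also nearly stop females responding and leave them below baseline a fortnight later. A mixed cohort would therefore need calibrating by sex.

These twelve are all males, so that mismatch cannot arise. Laboratories don't all find the same sensitivity, which makes our own records the thing to check, and they show partial depression and full recovery. One concentration is right here.

I'll proceed normally. I'll fit sigmoid curves and calculate maximal rate before injection minus maximal rate afterward. For the frequency supporting half-maximal responding, I'll take the log value afterward minus the log value before. Then I'll compare naproxen with vehicle within rats, using the acid-free controls to check for effects on pressing itself. My conclusion will apply to males challenged with 5.4% acid.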